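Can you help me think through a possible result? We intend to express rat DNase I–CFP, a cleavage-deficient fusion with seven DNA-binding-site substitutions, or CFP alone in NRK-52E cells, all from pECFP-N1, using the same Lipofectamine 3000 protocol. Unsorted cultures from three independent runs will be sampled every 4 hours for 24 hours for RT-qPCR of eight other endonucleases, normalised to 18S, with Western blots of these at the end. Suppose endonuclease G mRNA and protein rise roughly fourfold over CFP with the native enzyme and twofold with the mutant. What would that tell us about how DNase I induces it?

If this experiment gave a misleading answer despite clean controls, one unseen cause could be unequal expression, since neither 18S nor the endonuclease blots measure the fusions. The increases above baseline are three units and one, so a proportional response would require roughly threefold less mutant protein. With the same backbone and protocol, uptake is unlikely to differ that much. Seven substitutions could affect stability, although surface changes are usually tolerated, and an anti-GFP blot of the existing lysates would show this. Lower expression would not explain away the mutant's own induction.

Residual cleavage is another possibility. However, seven substitutions in the DNA-binding site should reduce activity by orders of magnitude, making retention of a third of the response unlikely unless induction saturates at very little damage.

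Finally, CFP alone does not reproduce the folding and trafficking burden of a DNase I fusion. That could plausibly contribute to a twofold rise, which limits how specifically the mutant's effect can be interpreted, but it should be largely shared by both fusions.

The likeliest reading is that DNA cleavage is needed for full induction of endonuclease G, while a smaller response occurs without it. Matching mRNA and protein changes point to increased transcription or transcript stability. The result would not establish a dedicated non-catalytic signalling function, or separate cleavage from DNA binding, since the substitutions impair both. Finding DNA breaks at CFP-control levels in mutant-expressing cells would strengthen the case for the cleavage-independent component.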